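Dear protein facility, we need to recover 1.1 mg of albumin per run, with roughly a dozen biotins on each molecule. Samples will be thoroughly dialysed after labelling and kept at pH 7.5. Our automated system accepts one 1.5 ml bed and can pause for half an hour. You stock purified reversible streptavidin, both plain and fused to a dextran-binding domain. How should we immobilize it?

Leftover free biotin would ordinarily be the first concern, but your dialysis deals with that.

The decision turns on your having a set mass to catch in a set volume. Under that constraint, the gentlest attachment need not be the most productive. An anchoring module spares binding sites from chemical damage, but it probably also claims more of the bead, so loading stops at fewer molecules.

In your system that module is the dextran-binding domain. Choosing it for its orientation would limit you to about 0.74 mg per run and send a third of each sample to waste.

We suggest amine-coupling the plain protein to agarose at 1 mg/ml. We rank resins by nmol of tetramer per ml times albumins bound per tetramer. Coupled agarose scores about 15 × 1 and saturated dextran about 5 × 1.5, so the less efficient ligand gives double the capacity. Your bed should hold nearly 1.5 mg, with a working load of about 1.2 mg. Before routine use, please overload one bed, pause for 30 minutes, and subtract unbound and washed-out protein from the input. Measure what elutes as well, to confirm recovery.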